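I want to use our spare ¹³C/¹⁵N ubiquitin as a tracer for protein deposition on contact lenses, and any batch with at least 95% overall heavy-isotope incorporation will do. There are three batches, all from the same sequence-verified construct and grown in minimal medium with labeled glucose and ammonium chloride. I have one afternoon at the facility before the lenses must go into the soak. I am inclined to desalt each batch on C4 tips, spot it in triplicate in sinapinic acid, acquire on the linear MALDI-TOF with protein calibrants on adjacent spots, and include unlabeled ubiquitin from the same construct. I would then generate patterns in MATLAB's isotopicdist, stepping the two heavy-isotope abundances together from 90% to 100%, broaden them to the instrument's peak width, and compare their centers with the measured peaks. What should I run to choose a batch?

The mass difference should be easy to measure. Native ubiquitin has 378 carbons and 105 nitrogens, so each percentage point of overall incorporation adds about 4.8 Da. Allowing for natural abundance, complete labeling puts the peak about 480 Da above unlabeled protein, and 95% puts it about 455 Da above. Linear MALDI with adjacent calibrants should locate the center within a few daltons. It cannot separate carbon from nitrogen enrichment, but my criterion does not require that, since either heavy atom adds almost exactly one dalton.

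The protein could pick up or lose mass along the way. Sinapinic acid adducts sit over 200 Da higher, and clipping the terminal glycines removes over 100 Da, so both should be resolved. Sodium at 22 Da and methionine oxidation at 16 Da could make a poor batch look better if they merged with the main peak. Desalting should suppress sodium, though, and substantial amounts of either should show as a shoulder. Unlabeled protein made before a medium switch would appear separately near the control mass, where I would see it.

The weaker step is turning those spectra into percentages. As far as I know, isotopicdist uses built-in natural abundances and has no option for changing them, so I risk spending the afternoon on a simulation it cannot produce. I also do not need one, because broadening a pattern symmetrically leaves its mean unchanged, and that mean is linear in incorporation.

I will run the MALDI as planned and replace the simulation with arithmetic. For the native sequence, percent incorporation is approximately 0.9 plus the centroid shift from unlabeled protein divided by 4.84, with the atom counts adjusted if my construct has extra residues. The lenses get the batch with the highest single, clean peak position, provided all three spots clear a 455 Da shift by more than their scatter.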